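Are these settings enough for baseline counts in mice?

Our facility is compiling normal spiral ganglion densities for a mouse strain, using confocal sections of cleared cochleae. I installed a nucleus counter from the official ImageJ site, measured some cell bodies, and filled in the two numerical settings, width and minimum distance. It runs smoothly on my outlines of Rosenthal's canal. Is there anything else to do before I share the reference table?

You mention width and minimum distance but no threshold. That suggests the ITCN version that reportedly omits the setting and always uses 0.0. Weak specks of signal probably get accepted as neurons, however carefully you measure the cells. In guinea pigs, expect about eight detections for every five neurons counted by eye. A baseline inflated like that would make other people's healthy mice look depleted.

Get the other version, from UC Santa Barbara's Center for Bio-Image Informatics, and rerun your outlines with the threshold at 0.1. Next, ask someone who has not seen the output to count some of those exact areas, covering every turn. Your calibration factor is their total divided by the program's total. Work it out per turn if your table lists turns. Multiply your counts by it, then calculate 10,000 × count / area in µm².

You may see 0.63 suggested for rescuing old counts. That is a tentative guinea pig average, and mice need their own calibration. Print your factor, threshold and plug-in source beneath the table.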